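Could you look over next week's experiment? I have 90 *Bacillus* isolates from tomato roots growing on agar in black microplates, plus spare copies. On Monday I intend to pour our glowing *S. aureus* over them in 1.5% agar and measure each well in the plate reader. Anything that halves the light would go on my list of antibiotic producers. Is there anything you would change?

Yes, and the biggest change is to replace that top agar with nutrient broth. Hydrophobic antibiotics seem to spread badly through agar, so a luminous ring can survive around an excellent producer. Your reader cannot tell that ring from a well that glows faintly all over.

Bring a log-phase reporter culture to 5 × 10^7 CFU/mL, dilute it a hundredfold in the broth, and pipette 100 µL onto each isolate in triplicate. Include reporter-only wells, blanks without reporter, known nonproducers and a strain that makes a hydrophobic antibiotic. Broth will probably be dimmer, so judge it by whether those strains are called correctly.

Next, drop the halving rule, since ordinary competitors can meet it without making any antibiotic. Keep the plates humid at 30°C and measure on Tuesday and Wednesday, at 24 and 48 hours. Accept only wells at or below the blank average plus four blank standard deviations.

Treat these as candidates, because darkness does not prove killing. Test your spare copies for inhibition zones, and try extracts in broth if no zone appears.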